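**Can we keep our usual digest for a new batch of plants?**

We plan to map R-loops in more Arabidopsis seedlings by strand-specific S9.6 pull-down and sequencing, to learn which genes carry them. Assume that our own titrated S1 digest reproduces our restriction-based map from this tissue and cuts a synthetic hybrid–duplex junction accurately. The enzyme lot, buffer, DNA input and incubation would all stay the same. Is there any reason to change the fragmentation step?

**Best answer:** No. The reason people choose mung bean nuclease is that, at 5 U per 100 µl overnight at 37 °C, it closely reproduces restriction-based Arabidopsis maps, while S1 agrees much less well. That would matter if you were dropping S1 into the mung bean recipe unit for unit. It doesn't show that S1 fails under other conditions. Your titrated digest already matches the restriction map and cuts a junction correctly, which is the evidence you need. Include your usual RNase H control and keep your S1 protocol.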